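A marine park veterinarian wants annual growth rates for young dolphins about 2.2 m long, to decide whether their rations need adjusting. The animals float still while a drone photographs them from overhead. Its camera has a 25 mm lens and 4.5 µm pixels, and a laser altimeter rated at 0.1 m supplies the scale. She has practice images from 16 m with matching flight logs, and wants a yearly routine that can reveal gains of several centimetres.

Every length from such an image is proportional to the recorded height. By similar triangles, L = npH/f, where n is pixel count, p is pixel pitch, H is height and f is focal length, with all lengths in metres.

A height error s therefore contributes relative error s/H. A marking error of k pixels contributes k/n, which equals kpH/(fL). Let c represent height-independent variation, such as posture. Independent variances add, so the relative standard deviation CV obeys

CV² = (s/H)² + (kpH/(fL))² + c².

Setting the derivative with respect to H to zero gives H = √(Lfs/(kp)).

The crucial input is s. Tilt and faulty readings over water can raise it to 0.3–0.4 m, several times the rating. With k = 2, the rating suggests 25 m, whereas s = 0.35 m gives 46 m. Ignoring c, predicted length error falls from about 5 cm at 16 m to half that at 46 m. Mean accuracy should be similar. Growth is a difference between two lengths, so its error is √2 times larger, and single low photographs could easily hide a year's gain.

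That value of s is inferred from limited evidence, so she should estimate her own.

1. Calibrate the lens. Photograph a floating target of known length in separate hovers at 45 m and several other heights.
2. Correct for tilt if the altimeter is fixed to the airframe, and smooth spurious readings from the log.
3. Calculate the mean and standard deviation of relative error at each height.
4. Obtain k by marking images repeatedly, then fit s and c.
5. Fly near the resulting optimum, within the permitted and tested range. Confirm bias, spread and landmark visibility on fresh flights.
6. Each year, average several hovers per dolphin. Divide the change in mean length by the elapsed time, carrying both standard errors into the result.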